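What leaves a sample when we tidy it? Genome researchers separating an individual's two parental sequences may use a program, FALCON-Phase, that retains only the stretches it can align. Unmatched ends, probably places where the copies differ in structure, are silently cut off, and real genes can appear to be absent.

Soil chemists do their tidying with water. After separating minerals in a dense salt solution, they rinse away the salt and lose organic carbon with it, so the soil seems to store less than it does. In both fields, a step aimed at clutter also takes a particular portion of the prize.

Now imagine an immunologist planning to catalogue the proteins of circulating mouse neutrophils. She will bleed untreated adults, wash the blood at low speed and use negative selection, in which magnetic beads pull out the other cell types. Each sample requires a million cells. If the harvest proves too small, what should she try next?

Her magnet is another tidying device, liable to take anything associated with the clutter. Mouse neutrophils often have platelets clinging to them, and these aggregates probably depart with the beads. She might blame a shortage in the blood and give a drug to mobilise more cells, which would change the population and leave the loss untouched.

The soil chemist can simply skip the rinse, but she needs her purification, and gentle spins remove only unattached platelets. Her better option is to deplete platelets before bleeding. Evidence is limited, but yield can rise roughly two- to threefold, with no reported effect on later assays. With ethical approval, she should try anti-GPIbα antibody at about 2 µg per gram intravenously, several hours to a day ahead. She should confirm that platelets drop by more than 90%, and keep the treatment if it recovers a larger share of neutrophils than a control antibody does, without activating them.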